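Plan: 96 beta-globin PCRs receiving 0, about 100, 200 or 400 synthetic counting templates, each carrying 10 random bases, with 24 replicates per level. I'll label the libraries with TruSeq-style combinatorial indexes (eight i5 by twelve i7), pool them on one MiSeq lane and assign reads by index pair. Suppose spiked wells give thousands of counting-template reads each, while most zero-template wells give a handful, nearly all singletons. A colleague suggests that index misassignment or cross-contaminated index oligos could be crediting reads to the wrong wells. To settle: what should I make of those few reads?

Combinatorial indexing works well for jobs such as ordinary genotyping, where the signal is abundant and a few stray reads change nothing. Molecule counting lacks that tolerance, because one stray read with a new tag looks like a whole extra molecule. In an eight-by-twelve grid, every index pair is valid and each well shares an index with 18 others, so one wrong index sends a read to another well undetected.

The required error rate is small. Five stray reads against several thousand per spiked well is roughly 0.1%. MiSeq's non-patterned flow cell suffers less index hopping than patterned ones, but mixed clusters, index misreads and trace oligo cross-contamination can together plausibly reach that level. The colleague's mechanism is therefore large enough.

The alternative is that real templates entered the blanks before PCR. Such a molecule would be amplified like any other. With thousands of reads spread over 100 to 400 templates, it should yield roughly ten or more reads with the same tag, and more if the blank has little competing product. Scattered singletons fit this poorly. Sequencing errors alone are also a poor explanation, since they would have to turn a gene read into a recognisable counting template.

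The few reads are most likely misassigned from spiked wells and should not be counted as molecules in the blanks. The tags allow a direct check: most should exactly match abundant tags in wells sharing an i5 or i7. About 17,000 tags occupy a million possibilities, so chance matches anywhere on the plate run at only about 2%. Spiked wells will receive similar strays, so apply an index-quality filter and a minimum read count per tag throughout, and remove rare copies of tags abundant elsewhere. Investigate any deeply read tag in a blank as possible contamination, and use unique dual indexes if single reads must be trusted.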